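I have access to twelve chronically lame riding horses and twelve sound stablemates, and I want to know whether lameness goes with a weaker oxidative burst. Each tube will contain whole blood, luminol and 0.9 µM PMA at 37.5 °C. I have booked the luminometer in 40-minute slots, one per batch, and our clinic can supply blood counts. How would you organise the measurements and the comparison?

Rebook the instrument so that each batch gets at least 90 minutes, with readings 5 minutes apart. Expect your horses to peak near 55 minutes. Short slots suit pigs or deer, which peak at about 10–15 minutes, but yours would end with the light still climbing. You would underestimate peak and total output, and could mistake a delayed burst for a weak one.

That timing is only a starting estimate, especially for healthy horses. Try a few from each group, and allow longer if their curves have not clearly begun to fall.

Start each assay within 30 minutes of the draw, keep the tubes dark, and include a control with buffer in place of PMA. Divide every reading by the neutrophil count from the same draw, since more cells give more light.

Specify your primary analysis now: a mixed model of the whole corrected curves, with a random intercept per horse and autoregressive errors. Use AIC or BIC to decide whether age belongs in it. Keep peak height and area as secondary summaries.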